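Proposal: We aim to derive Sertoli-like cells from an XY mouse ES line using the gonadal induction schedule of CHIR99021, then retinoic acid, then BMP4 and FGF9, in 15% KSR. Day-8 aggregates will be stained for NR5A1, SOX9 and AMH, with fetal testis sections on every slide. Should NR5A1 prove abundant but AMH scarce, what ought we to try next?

Review: A failed antibody would be most people's first thought, but the testis sections will tell you whether it works. More telling is that the treatment that opens the lineage may also favour one of its branches. A step like that can succeed at its first job while leaving a bias that outlives it.

CHIR99021 induces Nr5a1 by activating WNT, and may also leave the cells feminized, though that link is unconfirmed. Scarce AMH is the expected outcome of this schedule, and could lead you to discard a good line.

Write in WNT inhibition as the next step, or better, the first. Keep CHIR99021, and on day 4 give 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9. A customary 2 μM is tenfold below the demonstrated dose, and the minimum is unknown. Leave BMP signalling alone despite its ovarian role in vivo, because functional cells develop without blocking it. Use 10% KSR, which is reportedly better, and score again on day 8.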